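It would be easy to conclude that the brain reads shape before meaning when people classify masked characters better by shape. Yet if the least visible characters all belong to one shape class, a blank impression probably helps people guess. The task's score includes a visibility bonus.

Something similar troubles microscopists. The measured correlation between two proteins probably improves as the rarer one becomes abundant enough to image cleanly, even if neither moves. In each case, ease of seeing leaks into a number meant for something else.

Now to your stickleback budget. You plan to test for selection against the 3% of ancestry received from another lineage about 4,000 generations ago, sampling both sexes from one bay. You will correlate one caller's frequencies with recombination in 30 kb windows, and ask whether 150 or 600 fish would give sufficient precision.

Before counting fish, ask whether your windows share that unequal visibility. Long tracts are your conspicuous characters or bright proteins, and they concentrate where recombination is low. Those regions may gain an apparent excess, pulling the correlation negative. Six hundred fish could give you a tight interval around the wrong sign, since tracts missed in every carrier never enter the average.

Even when averaged over many genomes, Neanderthal maps from different callers match weakly at tens to hundreds of kilobases, and well only beyond several megabases. Their fine-scale sign can turn negative with caller and threshold, probably for this reason. Your fish may differ, so begin with 150 and several callers, using mean posteriors and thresholded calls. Measure agreement at each wavelet scale. Then jackknife over chromosomes at the dependable scales, and subsample fish to see whether buying more would help.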